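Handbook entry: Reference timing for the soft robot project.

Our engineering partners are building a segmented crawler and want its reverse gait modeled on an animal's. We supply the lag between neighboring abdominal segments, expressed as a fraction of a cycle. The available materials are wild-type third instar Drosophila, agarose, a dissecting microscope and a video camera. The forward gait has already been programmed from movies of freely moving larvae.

1. Split multistrand dental floss and make a loose overhand loop in one filament. This will provide a continuous stimulus. Undisturbed larvae hardly ever string together three backward waves, a touch is fleeting, and glue may fail on damp cuticle.

2. Rinse and blot a larva for easier handling. Under the microscope, pass the loop over its head onto the thorax. Stay ahead of the first abdominal denticle band so that the abdomen remains free.

3. Close the loop until it indents the body without cutting, trim the tails, and leave it in place. This is the essential step, because sustained constriction produces 3–10 backward waves per bout. Tying details are not established, so try a few animals first. Snug the loop if it slides or nothing happens. If peristalsis ceases, tie a new larva more loosely.

4. Transfer the animal to a dish thinly coated with 0.8% agarose, and turn the dish over to expose the ventral bands to the camera.

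5. Wait 30 seconds for acclimatization, then record for 1–2 minutes at 30 frames per second.

6. Retain only straight bouts with at least three waves. Backward waves are often lopsided, which distorts length measurements.

7. Measure A1–A7 as distances between adjacent bands. Find A7's dominant frequency f and compute each segment's multitaper coherence with A7 there. Require significance, since phase is otherwise unreliable.

8. Calculate delay = unwrapped phase in degrees/(360f), and regress it on segment number. Multiply the slope's magnitude by f to obtain the lag in cycles, which should be near one tenth.

9. Deliver the values as constriction-induced backward crawling. On limited evidence, the abdominal phases resemble those the nervous system generates in isolation, making them a reasonable template. Warn the engineers that the period, 1/f, may differ from the spontaneous one, and that these recordings cannot supply thoracic motion or natural reversal rates.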